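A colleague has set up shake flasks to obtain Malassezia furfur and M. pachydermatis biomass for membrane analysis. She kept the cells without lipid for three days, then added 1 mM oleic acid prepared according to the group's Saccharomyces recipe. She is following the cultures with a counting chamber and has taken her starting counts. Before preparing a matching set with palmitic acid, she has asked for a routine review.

Remake the flasks with 1% Tergitol NP-40 (not Nonidet P-40) if that recipe uses Brij-58. Although Brij works for Saccharomyces synthase mutants, expect no multiplication from either starved Malassezia species, even with 1 mM oleic or palmitic acid. Traces of earlier media may explain its historical weak positives.

Warm 10 mM acid in 10% Tergitol, filter, and add one tenth of the final volume. Counts should climb with either acid and stay level with Tergitol alone. Since support comes from single strains, and is thinner for M. pachydermatis, first compare carriers in small flasks with and without palmitic acid.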